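An assay often sees just one durable piece of a specimen, and that piece can outlast a treatment that wrecks the rest.

Consider spiders stored unrefrigerated for years in 95% ethanol. Their RNA can still supply thousands of coding sequences, probably because water loss slows its decay and sequence assembly needs only overlapping pieces.

Consider also the exon junction complex, a group of proteins deposited on RNA during splicing. It closes so firmly that the detergent Empigen fails to dislodge it, and fishing out one subunit still recovers the RNA.

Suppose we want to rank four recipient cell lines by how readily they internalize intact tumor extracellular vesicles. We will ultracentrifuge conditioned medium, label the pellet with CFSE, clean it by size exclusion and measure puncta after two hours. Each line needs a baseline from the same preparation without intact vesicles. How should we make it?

The tempting answer is detergent, which assumes that attacking the structure removes what we detect.

| Case | Treatment | What may remain detectable |
|---|---|---|
| Spiders | Long storage | RNA fragments |
| Splicing | Empigen | Clamped complex |
| Vesicles | Triton | Large particles bearing protein |

If such particles remain, subtracting their signal could make an avid cell line look inactive. The rows share a pattern only: the clamp is understood, whereas the vesicle result is unexplained.

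Limited evidence shows that five minutes in 1% Triton before labeling can leave fluorescence near untreated levels, even when dye-only and medium-only wells are dim. Either surviving vesicles or protein aggregates could be responsible.

Treat lysis as a candidate baseline needing proof. Pilot larger volumes and longer treatments, then compare eluates with untreated ones by particle counting, fluorescence and electron microscopy. A usable baseline should have lost its labeled particles. Otherwise, subtract dye-only values and rank the lines by cell-associated labeled material.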